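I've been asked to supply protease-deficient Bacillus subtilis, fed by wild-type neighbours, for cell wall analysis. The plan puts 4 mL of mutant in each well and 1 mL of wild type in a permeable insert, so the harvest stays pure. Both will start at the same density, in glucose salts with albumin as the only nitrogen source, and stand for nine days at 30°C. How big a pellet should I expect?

Most of the space goes to the cells I want, yet they depend entirely on digestion done by the others. Adding consumers to a common food supply can shrink the supply itself. The likely reason is that the cells bearing the cost keep too little of the food to multiply.

My suppliers are the wild type, and my harvest strain would be four fifths of the inoculum. The membrane keeps the cells apart but lets the mutant take the peptides. At that fraction, Bacillus on albumin can fail to grow measurably on either side. So the layout that looks best for a large pellet could give me next to nothing.

I'll propose putting the wild type in the 4 mL well and harvesting mutant from the inserts, pooling several if necessary. That makes 20% non-producers, where both should grow well. I can't promise a mass yet, because findings differ among labs, and mixtures of some other microbes match or beat pure producers.

A pilot will settle it for our strains. With the mutant always in the insert, I'll adjust densities to give 10%, 20%, 50% and 80% of all cells, at two albumin levels. I'll follow each until growth flattens, allowing nine days initially, and scale up whichever gives the most mutant biomass.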